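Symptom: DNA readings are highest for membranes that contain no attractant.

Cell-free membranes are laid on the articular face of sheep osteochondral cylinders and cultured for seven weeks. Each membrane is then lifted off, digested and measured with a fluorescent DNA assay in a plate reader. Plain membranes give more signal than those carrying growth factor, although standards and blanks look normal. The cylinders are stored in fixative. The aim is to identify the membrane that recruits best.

What to suspect: A plate reader cannot tell why cells arrived. Cartilage surfaces erode during long culture, apparently spilling chondrocytes onto nearby material. A factor that slows this decay can reduce membrane DNA.

What to do: Retrieve the cylinders and pair each reading with the state of the cartilage beneath it. Section vertically and have a blinded colleague rate the whole articular face: 0 if smooth, 1 if the filmy lamina splendens is gone, 2 if moderately eroded, and 3 if the surface is entirely lost. Include fresh cylinders, with membranes applied and lifted, to gauge handling damage. Compare DNA between groups overall, then within shared ratings. Next time, section some membranes in place.

How to read it: When DNA and erosion rise together, suspect shedding. Low DNA over smoother cartilage suggests protection and does not rule out attraction. Higher DNA with no more erosion supports recruitment or proliferation. Without shared ratings, the question stays open.

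Limits: Reports are inconsistent across labs, and this matching is unvalidated. Confirm the trend using several sheep.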